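To time fishing trips, analysts cut a vessel's track wherever it reports from inside a port. But transmitters can go silent near shore, so real visits are missed and separate voyages merge. Any rule demanding one particular sign will overlook genuine cases that come without it.

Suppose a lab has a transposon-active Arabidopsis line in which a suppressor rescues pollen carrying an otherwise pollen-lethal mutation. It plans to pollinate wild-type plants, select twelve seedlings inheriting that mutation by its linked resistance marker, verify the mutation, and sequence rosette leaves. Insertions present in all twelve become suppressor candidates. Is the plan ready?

The final step gives every individual a veto, so one legitimate oddity can eliminate the truth. A seedling without the insertion resembles the port call without a signal, and the lab could wrongly decide that its suppressor is untagged. Better detection may not help, though, since the insertion could really be missing.

In CMS-S male-sterile maize, selection for working pollen picks up new restorer mutations, producing fertile descendants without the original. This cross also admits only rescued pollen, so the same outcome is worth suspecting, at an unknown rate.

The lab should first lower its cutoff to ten of twelve, then confirm absences by PCR and breed from those seedlings. If their pollen transmits the lethal mutation through a suppressor mapping elsewhere, they should not count against the candidate.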